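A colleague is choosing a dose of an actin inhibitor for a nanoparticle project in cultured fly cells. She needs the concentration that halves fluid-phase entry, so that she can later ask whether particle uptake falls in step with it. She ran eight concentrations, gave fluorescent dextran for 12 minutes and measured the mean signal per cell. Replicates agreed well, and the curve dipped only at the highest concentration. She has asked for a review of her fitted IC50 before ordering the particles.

Dextran fluorescence in a cell is the balance of what has come in and what has gone out, and the outward flow can matter within minutes. S2R+ fly cells, for instance, give up around two fifths of their load in five minutes. Actin drugs can affect both flows, as Latrunculin A does.

This curve therefore describes accumulation, and its IC50 may be far from the one she needs. For entry rate J and efflux constant k, a simple model gives F(t) = (J/k)(1 − exp(−kt)). With an illustrative k of 0.2 per minute, a dose that halves entry and stops exit would match the control at about eight minutes and exceed it at twelve. The very dose she is seeking could look inactive, leading her to overdose the cells or to conclude wrongly that particles use a different route.

I recommend the following before any fitting.

1. Repeat the dilution series with individually timed 1-minute pulses of 1–2 mg/mL dextran. This is the essential correction. Make up for lost signal through better detection or more tracer.
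2. For vehicle, a middle dose and a high dose, also collect 3-, 5- and 10-minute pulses. Fix drug exposure at 30 minutes, counting the pulse.
3. Preload untreated cells for two hours, wash, and follow the fraction retained in tracer-free medium at those doses, taking several samples within five minutes.
4. Read k from the initial fractional decline per minute, and shorten the pulse if it exceeds 0.2/k. Since slowly emptying compartments can bias k downward, also verify near-linear control uptake around one minute.
5. If the label is FITC, apply 30 mM ammonium chloride after fixation so that acidification does not pass for efflux.
6. Plot treated-to-vehicle ratios over time. A shrinking deficit accompanied by slower efflux shows that both flows are inhibited.

She should then fit the IC50 to the background-subtracted short-pulse values. Evidence for this masking comes from one line at single doses, so her own chase must show how it varies with concentration.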